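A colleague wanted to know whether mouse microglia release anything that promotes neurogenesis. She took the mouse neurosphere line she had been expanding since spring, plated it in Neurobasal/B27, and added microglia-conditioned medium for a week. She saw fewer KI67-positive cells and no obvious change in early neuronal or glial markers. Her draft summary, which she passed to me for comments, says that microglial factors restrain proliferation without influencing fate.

The proliferation claim is reasonable, but the claim about fate is premature. With human neural stem cells and monocyte factors, Neurobasal/B27 can keep differentiation markers flat while KI67 declines, and long expansion can eliminate the glial response. That evidence is thin and may not transfer to mouse cells, but her design carries both risks.

She should recover stock below passage 10 and test it in KnockOut DMEM/F-12 containing 2% B27, next to her original medium. Both arms should receive the same microglial batch at 5%, 12.5% and 25% for eight days, with equally incubated cell-free medium at each dose. Each arm also needs an established differentiation inducer to show that the markers can rise.

She can then fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) and examine whether the conditioning effect differs between bases. Her conclusion becomes credible if young cells remain unchanged in both media while responding to the inducer. Until then, the summary should name the medium and passage and acknowledge that an effect could be hidden.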